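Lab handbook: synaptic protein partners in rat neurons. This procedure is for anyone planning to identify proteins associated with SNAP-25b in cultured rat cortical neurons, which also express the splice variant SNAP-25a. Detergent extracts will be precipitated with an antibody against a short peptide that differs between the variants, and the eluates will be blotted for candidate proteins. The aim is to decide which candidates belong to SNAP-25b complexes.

Blot the SNAP-25b eluate specifically for SNAP-25a before naming any partner. An isoform label does not guarantee selective capture. The anti-LAMP2B antibody ab18529 precipitates substantial LAMP2A, and ours could have a comparable fault.

1. Split one extract equally among anti-SNAP-25b, anti-SNAP-25a and matched IgG. This shows both the background and which candidates accompany the other variant.
2. Probe the input and each eluate for the candidates and for SNAP-25a. An antibody against total SNAP-25 sees both variants and would hide mixed capture.
3. Call the SNAP-25b pulldown mixed if SNAP-25a exceeds the IgG level. Whether a faint candidate rode in on the other variant or in a scrap of undissolved membrane, that eluate cannot assign it to SNAP-25b.
4. If capture is mixed, see whether neurons lacking only SNAP-25a resolve the question. Verify that SNAP-25b and the candidate remain in the input, so that a missing band is interpretable. Recovery above background there does not require SNAP-25a.
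5. In the meantime, record shared candidates as unassigned, and state that the antibody recovers both variants.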